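Colony immunoblots are meant to show which yeast patches are secreting a protein. With a strong Pichia secretor, even the control lacking methanol, the inducer, can turn fully dark, probably because low output accumulates and saturates the stain. A condition called "off" makes a usable baseline only if the assay itself registers nothing from it.

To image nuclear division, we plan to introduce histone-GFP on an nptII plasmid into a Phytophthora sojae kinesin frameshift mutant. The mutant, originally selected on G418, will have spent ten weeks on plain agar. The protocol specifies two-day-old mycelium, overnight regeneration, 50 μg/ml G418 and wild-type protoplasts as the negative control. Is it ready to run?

Here too an untested "off" state supplies the baseline. Time without drug stands in for omitting methanol, and outgrowth under selection for the stain. If the resident nptII is only partly silent, many colonies will arise without new plasmid, and their dark nuclei will suggest a faulty reporter. Wild type cannot expose this, because it has no nptII.

The plan needs checks on the mutant itself. A fully silenced recipient can be selected again with fresh nptII, even if PCR still finds the old gene. Require no growth at 50 μg/ml G418 and no transcript by RT-PCR, using actin and a resistant line as controls. Add mutant protoplasts without plasmid, which must regenerate on plain medium and give no colonies on drug. If any appear, subculture further and retest, or move to oxathiapiprolin selection.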